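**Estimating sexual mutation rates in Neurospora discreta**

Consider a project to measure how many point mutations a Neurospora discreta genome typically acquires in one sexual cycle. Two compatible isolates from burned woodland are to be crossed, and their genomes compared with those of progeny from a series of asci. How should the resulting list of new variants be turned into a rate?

Begin with one count per parent. In the related N. crassa, isolate FGSC2225 shows very little repeat-induced point mutation (RIP) even with a proficient mate, so a two-parent average roughly halves the mate's rate. In N. discreta, treat this as a risk to check.

Trace each mutation to its parental genome and inspect well-covered duplications for clustered C-to-T or G-to-A changes. If both parents clearly show them, average, even when totals differ. If one contributes almost none across many asci, report it separately and give the proficient parent's own mutations per ascus, undivided.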